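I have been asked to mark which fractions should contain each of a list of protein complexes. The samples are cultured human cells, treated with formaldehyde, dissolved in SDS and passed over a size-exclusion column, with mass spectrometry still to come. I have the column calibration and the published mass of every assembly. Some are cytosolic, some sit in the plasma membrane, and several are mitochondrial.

Published masses only help me where subunits became covalently joined, since SDS separates everything else. Fixation that holds cytosolic and many membrane complexes can fail in or facing the mitochondrial matrix, even at 6% for 30 minutes. I will assign the small mitoribosomal subunit and most of Complex I to late, monomer fractions. Other matrix complexes get a question mark, because the evidence is narrow. Before using any assembled mass, I will blot a known complex from that compartment and confirm that its subunits run together, well above their individual sizes.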